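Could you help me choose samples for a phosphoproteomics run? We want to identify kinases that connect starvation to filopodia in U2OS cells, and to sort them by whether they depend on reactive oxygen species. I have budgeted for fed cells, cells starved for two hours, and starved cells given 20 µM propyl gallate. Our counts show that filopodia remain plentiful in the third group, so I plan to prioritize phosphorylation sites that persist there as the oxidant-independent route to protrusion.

Validate that third group before paying for the run. Propyl gallate enhances starvation-induced filopodia, probably by acting as a superoxide dismutase mimic and generating extra extracellular H₂O₂. Your supposedly oxidant-independent sites could be exactly the ones peroxide controls.

Start with a two-hour imaging pilot. Most importantly, starve cells with and without 60 µg/mL catalase. Use each independent experiment's mean counts to obtain the fraction inhibited, (starved − starved with catalase) / (starved − fed). Also compare fed cells with and without 0.2 mM H₂O₂, and test propyl gallate in fed, starved and catalase-treated starved cultures, balancing the ethanol. Look for suppression by catalase, induction by peroxide and loss of the enhancement under catalase. Existing evidence covers only single doses, so confirm these in your hands.

If they hold, submit fed, starved, starved plus catalase, and fed plus H₂O₂ samples, washing off the added protein before lysis. Prioritize sites that change with starvation, revert with catalase and respond to peroxide. Sites that resist catalase may still depend on intracellular oxidants.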